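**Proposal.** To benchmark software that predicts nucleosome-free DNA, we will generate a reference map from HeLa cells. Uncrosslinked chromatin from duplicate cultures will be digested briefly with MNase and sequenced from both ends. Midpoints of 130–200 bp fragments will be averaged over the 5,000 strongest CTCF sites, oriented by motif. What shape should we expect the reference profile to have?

**Review.** This reference rests on a single property, length, and things that happen to agree in one property are recorded as the same. Chemists meet this when neutral and charged additions to a sugar chain cancel on an ion-exchange column, so that product is scored as starting material.

Expect flanking arrays, but possibly a central peak where you might anticipate a trough. Occupied sites can yield fragments of about 122–137 bp, probably in part from CTCF complexes. Counting these as nucleosomes could penalise software that correctly predicts a gap.

Published observations conflict, so look for this cluster by plotting length against motif distance. Build the flanking reference from about 162–188 bp, above the cluster, omitting the 138–161 bp core class. Show 122–137 bp separately. The long class should dip centrally, but may hide fragile nucleosomes. Leave the motif unscored until you have CTCF ChIP and H3 ChIP, the latter after both mild and stronger digestion.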